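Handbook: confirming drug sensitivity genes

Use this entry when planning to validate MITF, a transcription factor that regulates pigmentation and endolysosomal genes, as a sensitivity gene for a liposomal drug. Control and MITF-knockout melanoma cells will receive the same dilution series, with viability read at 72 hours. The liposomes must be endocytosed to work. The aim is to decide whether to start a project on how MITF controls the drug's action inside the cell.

1. Quantify cell-associated drug before interpreting survival. A knockout can look resistant simply by holding less. One fibroblast line lacking MITF's relatives TFEB and TFE3 gains no detectable cholesterol from oxidized cholesteryl ester liposomes and escapes their damage, probably through failed delivery. Uptake findings in such knockouts vary by laboratory, and melanoma cells need their own check.
2. Wash the cells and calculate treated minus vehicle drug content per milligram of protein. Sample at the endpoint and before extensive death, since dying cells distort the measurement.
3. Include dextran as a supporting readout only, because general tracers need not follow the drug.
4. If contents agree, keep the shared dilution series. If the knockout contains less, try higher doses and several exposure times, each with matched empty liposomes, so that viability can be compared at equal contents.
5. If contents never overlap, try another formulation or loading before MITF depletion. The original curves still describe MITF's total effect, delivery included.
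6. Start the project on intracellular action only if resistance persists at equal drug content.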